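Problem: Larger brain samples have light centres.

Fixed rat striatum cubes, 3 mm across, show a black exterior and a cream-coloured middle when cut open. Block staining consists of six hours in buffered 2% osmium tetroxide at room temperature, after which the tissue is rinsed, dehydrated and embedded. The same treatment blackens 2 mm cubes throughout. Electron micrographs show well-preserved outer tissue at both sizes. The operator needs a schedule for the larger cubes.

Extend the osmium incubation to about 14 hours. Penetration time rises roughly with the square of depth, following t₂ = t₁(x₂/x₁)². The distance to the centre has grown from 1 mm to 1.5 mm, so the estimate is 6 × 1.5², or 13.5 hours. Increasing the time only in proportion to width would give nine hours and could leave the middle unstained.

Such scaling needs more caution when a separate potassium ferrocyanide bath follows the osmium. That reagent can strip stain from the outer layers and, over very long periods at room temperature, break up the tissue, so its duration must be validated independently. These cubes pass from osmium through rinses to dehydration and never meet ferrocyanide. Their light centres point to ordinary incomplete penetration, and the usual calculation applies.

Keep the concentration and temperature unchanged, and allow the solution to reach every face. Because the formula is approximate, bisect one cube at the end of the incubation. If it is black throughout, process the rest normally.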